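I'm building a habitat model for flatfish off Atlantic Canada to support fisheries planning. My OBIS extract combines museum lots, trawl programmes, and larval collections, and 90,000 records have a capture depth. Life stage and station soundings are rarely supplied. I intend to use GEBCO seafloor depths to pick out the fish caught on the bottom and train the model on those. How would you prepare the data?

Your main risk is losing real bottom catches because they appear to lie under the mapped seabed. Mixed shelf archives can lose roughly half their depth-bearing records that way, with only a small benthic remainder. Findings vary, and flatfish may differ, so try this on randomly drawn rows first.

Begin with a coarse screen, dropping captures listed below 500 m whose positions fall on the shallow side of that contour. It will probably remove under one in a hundred, which says little about agreement with individual pixels.

Next, convert GEBCO elevations to positive depths and take d = capture depth − grid depth. Set t from the stated depth accuracy. Values between −t and t count as benthic, lower values as water-column catches, and higher values as unresolved. Keep the unresolved group on file, outside both classes.

Publish the two screens' totals individually. Then map the unresolved catches and refit at several values of t, without counting on full recovery. If they cluster on known flatfish banks, your filter may be making good habitat look empty.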